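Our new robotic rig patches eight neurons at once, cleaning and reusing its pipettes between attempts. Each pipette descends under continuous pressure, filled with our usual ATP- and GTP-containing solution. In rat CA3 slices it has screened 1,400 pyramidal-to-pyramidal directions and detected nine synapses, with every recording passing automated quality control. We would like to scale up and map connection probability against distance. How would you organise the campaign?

Hold off on scaling up. Eight pressurised pipettes can bathe the cluster in ATP and GTP, which may silence excitatory connections before quality control even starts. More recordings would only make a biased number more precise.

Have the robot alternate matched slices between your solution and a nucleotide-free one, for around 500 directions apiece. Reduce pressure and retries, and log rundown. Compare connections per tested direction, using a ratio with animal-clustered intervals. Masking can hide most connections, but its mechanism and generality are unsettled. If the rate climbs severalfold, build your map without nucleotides.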